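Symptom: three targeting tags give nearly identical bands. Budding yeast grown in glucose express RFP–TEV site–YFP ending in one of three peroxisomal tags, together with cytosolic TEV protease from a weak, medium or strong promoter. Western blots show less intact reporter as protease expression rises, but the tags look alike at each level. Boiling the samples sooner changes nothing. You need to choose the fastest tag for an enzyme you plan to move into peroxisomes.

The blot may be hiding even a tenfold difference. Peroxisomes import folded proteins with their partners, so protease probably enters on the reporter and keeps cutting, which no quench can undo. Measure RFP location instead, because RFP freed before import stays cytosolic, while RFP freed afterwards stays inside.

1. Image live cells confocally at 100× with identical, unsaturated settings.
2. Outline peroxisomes using YFP. After subtracting background, divide mean peroxisomal RFP by mean cytosolic RFP to obtain B.
3. Calculate the approximate imported fraction, f = Bv/(Bv + 1 − v), where v is the peroxisomal share of cell volume, about 0.0085. This weighting matters because spots four times brighter than the cytosol hold only about 3% of the RFP.
4. Choose the tag with the highest f at one matched protease level that leaves RFP measurable in both compartments.

Confirm that RFP is punctate without protease and diffuse without a tag. Protease entry is inferred rather than demonstrated, but an intact fraction far below f would support cutting after import.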